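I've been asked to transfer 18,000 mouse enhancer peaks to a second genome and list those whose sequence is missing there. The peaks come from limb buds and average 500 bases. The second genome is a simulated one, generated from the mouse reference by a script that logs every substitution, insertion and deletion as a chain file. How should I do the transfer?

A list of missing sequence makes me cautious, because I'd be treating "not found" as "not there". Between human and mouse, chains come from a similarity search that overlooks some true matches. An independently built alignment recovers many of them, so liftOver alone exaggerates the loss.

But that error needs a search, and nobody searched for anything here. These chains are the record of how the second genome was made. Every surviving base has a known destination, and every gap is an edit that the script really performed. Another aligner could only estimate what I already have exactly.

I'll run liftOver with the script's chain file at minMatch 0.1, list the "Deleted" peaks as missing, and list partial deletions separately. That one source is enough.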